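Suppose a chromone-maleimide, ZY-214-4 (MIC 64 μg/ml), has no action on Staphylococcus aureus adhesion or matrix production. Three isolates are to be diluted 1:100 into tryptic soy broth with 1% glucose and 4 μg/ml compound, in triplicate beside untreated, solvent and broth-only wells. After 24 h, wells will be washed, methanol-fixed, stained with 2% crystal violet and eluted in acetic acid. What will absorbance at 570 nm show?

Crystal violet reports retained biomass, both cells and matrix, so a compound could lower the reading without touching adhesion or matrix production if it left fewer cells in the well. That would require substantial growth inhibition lasting through the incubation. Here the dose is one sixteenth of the MIC, the inoculum is generous, and the cultures have 24 hours in rich medium. A modest lag or slower early growth should have largely disappeared by the endpoint. Reading culture turbidity before washing would confirm this.

The compound could also contribute colour or bind the dye, but there is only about 0.8 μg in a typical 200 μl well, and most should leave during washing and methanol fixation. That is very unlikely to register against a stained S. aureus biofilm. Any effect of the vehicle will show in your solvent wells.

I would therefore expect absorbance at 570 nm in the treated wells to be about the same as in the solvent and untreated wells for each isolate, within ordinary well-to-well scatter. Provided the isolates form biofilm, all three conditions will read well above the broth-only blank, although the isolates may differ considerably from one another. If the eluates exceed the reader's linear range, dilute them equally before comparing.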